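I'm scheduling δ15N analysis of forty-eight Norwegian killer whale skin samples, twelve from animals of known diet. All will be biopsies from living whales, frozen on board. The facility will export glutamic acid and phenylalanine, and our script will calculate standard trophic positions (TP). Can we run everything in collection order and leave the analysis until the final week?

Decomposition needn't trouble you with promptly frozen biopsies. What your schedule postpones is finding out whether a conversion developed elsewhere suits your material. A mismatch produces tidy, repeatable numbers, so routine quality control will not flag it.

Here Glu − Phe increases less per level than your script assumes. You would reach the last week with whales near TP 2, about two levels low, and no other amino acids exported.

Request the whole panel and run the twelve known animals first. Change the script to use proline, TP = 1 + (Pro − Phe − 3.1)/4.5, which is plausible for Norwegian skin. Because agreement varies between labs and species can be misranked, pause to compare those results with one plus the diet-weighted mean prey TP. If they agree reasonably, run the remaining thirty-six, comparing only within this population and tissue. Reserve time to cluster multi-amino-acid profiles for subtler diet differences, which threonine won't dependably show.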